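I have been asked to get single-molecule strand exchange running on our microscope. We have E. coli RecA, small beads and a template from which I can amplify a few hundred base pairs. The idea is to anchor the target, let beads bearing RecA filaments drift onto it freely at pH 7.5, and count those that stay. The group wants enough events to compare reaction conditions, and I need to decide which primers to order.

My habit would be to anchor a plain PCR duplex, but short blunt targets hardly ever react in this force-free arrangement at pH 7.5. Even at pH 6.5, only about one encounter in twenty would hold. I will instead order nested primers for a shorter outgoing strand, exposing 35–40 nucleotides complementary to the invader at both ends of the anchored strand. That should make roughly 10–20% of encounters stable. The evidence is narrow, so I will pilot the gel-purified hybrid alongside a no-RecA control, which should capture very little.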